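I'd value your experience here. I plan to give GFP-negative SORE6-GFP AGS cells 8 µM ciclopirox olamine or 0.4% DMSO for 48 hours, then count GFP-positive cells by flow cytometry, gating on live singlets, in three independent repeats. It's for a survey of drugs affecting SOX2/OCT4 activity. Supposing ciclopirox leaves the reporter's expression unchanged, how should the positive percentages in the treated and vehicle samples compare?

Let's ask what could push a cell across our GFP gate without more reporter expression. Ciclopirox enters cells, so could it glow? Its small hydroxypyridone ring absorbs in the ultraviolet, around 300 nm, and is essentially unexcited at 488 nm. Its iron complex absorbs visible light but is not a useful fluorophore, and the olamine is just ethanolamine. We would need a signal rivalling dim GFP, which is implausible at 8 µM, especially after washing.

Ciclopirox also chelates iron and slows division, so we may get larger, slightly more autofluorescent cells. That could nudge a few across a tight gate, but is unlikely to create a distinct positive population. GFP maturation needs no iron, and our live-singlet gate removes most dead cells and clumps. DMSO at 0.4% is nonfluorescent and usually tolerated, while medium, plastic, trypsin and wash buffer are shared by both arms.

So we should expect similar, low positive percentages in treated and vehicle samples, reflecting sorting impurities and spontaneous switching. We can match the DMSO and check the gate against treated reporter-free AGS cells, but a substantial rise would point to real reporter activation.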